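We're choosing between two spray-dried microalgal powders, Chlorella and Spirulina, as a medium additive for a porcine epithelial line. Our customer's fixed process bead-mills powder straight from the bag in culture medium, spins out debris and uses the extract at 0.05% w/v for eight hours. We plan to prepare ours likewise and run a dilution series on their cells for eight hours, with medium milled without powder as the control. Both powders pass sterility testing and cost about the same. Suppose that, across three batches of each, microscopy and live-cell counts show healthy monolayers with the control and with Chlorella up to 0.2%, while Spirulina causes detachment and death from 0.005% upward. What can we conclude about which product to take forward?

The customer uses the extract at 0.05% for eight hours. Chlorella leaves their cells healthy at four times that concentration, while Spirulina kills them at a tenth of it. That is a gap of more than fortyfold in tolerated dose, and it points plainly to Chlorella.

Could the preparation have created the difference? Bead wear or heat damage to the medium should also affect the milled control, which is healthy. Live contamination is unlikely in powders that pass sterility testing, and a single bad lot cannot explain three batches. Algal pigments can distort colorimetric viability assays, but these results come from microscopy and cell counts. A shift in pH or osmolarity is hard to credit from only 50 micrograms of powder per millilitre of buffered medium.

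If rejecting Spirulina later looked like a mistake, I would expect the reason to be that its toxicity depended on how it was extracted. Milling untreated powder might release an active enzyme or another harmful component that heating or washing would remove. That is chemically plausible, and it would matter if we were making claims about Spirulina in general or its safety in feed. But the customer mills straight from the bag, the process is fixed, and the test reproduces it on their own cells for their exposure time. Whatever our milling releases, theirs should release too. Identifying the component would therefore not change the choice, and there is no price advantage to justify trying to rescue the product.

I would take Chlorella forward and drop this Spirulina powder for this application, with no further experiments needed to choose between them. The supported conclusion is that, under the customer's conditions, this Chlorella is tolerated with at least a fourfold margin, while this Spirulina is cytotoxic well below the working concentration. The results do not identify the cause of that toxicity or show that Chlorella benefits the cells. Given the size and consistency of the difference, I am very confident that it is the right selection.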